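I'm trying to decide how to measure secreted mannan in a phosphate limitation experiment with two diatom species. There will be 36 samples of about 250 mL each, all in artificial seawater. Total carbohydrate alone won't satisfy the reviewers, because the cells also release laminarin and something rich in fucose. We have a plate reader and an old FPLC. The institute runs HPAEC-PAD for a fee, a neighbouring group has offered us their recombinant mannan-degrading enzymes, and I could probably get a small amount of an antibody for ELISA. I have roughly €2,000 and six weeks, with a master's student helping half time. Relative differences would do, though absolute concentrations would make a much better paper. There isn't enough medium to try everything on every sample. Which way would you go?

I'd use the neighbours' enzymes on all 36 samples, after anion exchange on your FPLC, and pay for HPAEC-PAD on about eight. The enzymes can fail completely on merely concentrated and desalted medium, possibly because other sulfated glycans inhibit them.

1. Spend the first two weeks testing spare or pooled medium from each species. Locate the mannan in salt steps by acid hydrolysis, as elution may vary. Confirm that digestion plateaus and laminarin and fucoidan give no signal. Ask for purified sulfated diatom mannan as a standard, and measure its column recovery.
2. Filter each sample and freeze 50 mL in reserve. Load the rest, wash with 1.35 M NaCl and elute with 2.5 M, adjusting to your pilot. Concentrate at 3 to 10 kDa and exchange into assay buffer.
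3. Digest in triplicate and measure reducing sugars with PAHBAH, subtracting no-enzyme and enzyme-only blanks. Endo-sulfatase, endo-mannanase and GH92 release mostly mannose-6-sulfate, so a mannose kit would need an exo-sulfatase too. Calibrate against digested mannan and correct for recovery. With only mannose standards, report mannose equivalents.
4. Spike negatives with mannan, and call them inconclusive unless they gain as much signal as spiked buffer.
5. Get a quote now for mannose analysis after acid hydrolysis, covering both species and treatments. Expect somewhat higher values, since other polymers can contain mannose.

If the enzymes fail on either species after purification, its mannan may differ in structure, so send all 36 for HPAEC-PAD if affordable and report polymeric mannose. ELISA is better if concentrations are too low, but gives relative values, best compared within a species.

Take cell counts and check viability at harvest, because phosphate limitation changes biomass and lysis can look like secretion.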